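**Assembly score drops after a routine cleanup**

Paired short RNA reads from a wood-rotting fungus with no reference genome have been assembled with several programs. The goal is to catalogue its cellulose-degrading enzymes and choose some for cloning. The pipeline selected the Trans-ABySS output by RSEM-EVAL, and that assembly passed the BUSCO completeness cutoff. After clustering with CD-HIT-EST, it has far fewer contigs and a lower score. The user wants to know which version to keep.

**Likely cause.** The drop need not mean damage. RSEM-EVAL chiefly tracks completeness and can rate heavily duplicated or misassembled sets highly in spite of its size penalty. Useful clustering can lower it while raising TransRate, which favors correctness and low duplication but is lenient toward fragments. The original selection also needs revisiting, because relying on either score largely determines which assembler wins. The BUSCO cutoff gave no protection, since duplicated genes count as complete.

**Remedy.**

1. Gather all the original candidates and the clustered version, and impose a shared length cutoff, for example 200 bases.
2. Rank them under RSEM-EVAL and TransRate using one read set. Near-opposite orders are possible, but not every lab sees them, so establish whether they occur here.
3. List single-copy, duplicated, fragmented and missing BUSCOs for each.
4. Compare duplicated BUSCOs and TransRate's uncovered-base fraction. Lean assemblies often have a few percent duplicated BUSCOs, and bloated ones around a third. True paralogs and isoforms contribute, so avoid a fixed limit.
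5. Compare complete BUSCOs and known fungal proteins covered almost wholly by an individual contig. Do not add up coverage from separate pieces.
6. Keep the clustered version over its parent if duplication fell and complete genes remained. If intact genes vanished, cluster less aggressively and repeat.
7. Set aside clearly incomplete or fragmented candidates, and favor low redundancy among similarly complete ones. Because a false transcript wastes cloning effort, give TransRate extra weight. A search for isoforms would allow more redundancy.
8. Review contigs that match unrelated proteins before ordering primers. TransRate's favorite can still contain many false joins.
9. Record both scores and the reason for your choice.

**Limits.** These tendencies come mainly from model animals and plants at default settings and may shift in fungi. The benefit of this selection and cleanup for annotation accuracy has not been tested.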